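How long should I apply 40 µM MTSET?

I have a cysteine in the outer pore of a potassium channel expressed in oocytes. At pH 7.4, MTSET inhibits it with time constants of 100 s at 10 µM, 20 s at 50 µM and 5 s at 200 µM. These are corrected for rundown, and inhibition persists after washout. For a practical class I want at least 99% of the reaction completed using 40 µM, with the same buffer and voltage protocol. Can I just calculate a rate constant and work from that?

Yes, and the answer is about two minutes.

That calculation fails when something other than reagent supply limits modification, such as a slow movement that exposes the cysteine. The time constant then approaches a floor, following τ ≈ τmin × (1 + K/C), and scaling from one high concentration exaggerates the slowing on dilution. Your numbers show no such floor. A twentyfold rise in concentration shortens τ twentyfold, so τ against 1/C passes through the origin. Your target also lies inside the measured range, so ordinary bimolecular kinetics apply.

1. Calculate the rate constant from k = 1/(τC). At 50 µM, this is 1/(20 s × 0.000050 M), or 1,000 M⁻¹ s⁻¹. Your other two concentrations give the same value.

2. Find the new time constant from τ = 1/(kC). At 40 µM, this is 1/(1,000 × 0.000040), or 25 s.

3. Convert that to an exposure. The fraction modified is 1 − exp(−t/τ), so 99% takes 4.6 time constants, or 115 s. Round up to 125 s and add the time your chamber needs to exchange solution.

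4. Have the students dilute the MTSET immediately before each application, because it hydrolyzes in buffer. Keep the pH and voltage protocol as they were when you measured the rates.

5. Record a baseline without reagent so that rundown can be estimated, then perfuse for the calculated time.

6. Wash out and measure the remaining current. Fully modified channels may still conduct, so judge completion by whether inhibition has reached a plateau.

MTSET is permanently charged, so there is no charged fraction to calculate. You do not need another concentration series or a more elaborate model for this class.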